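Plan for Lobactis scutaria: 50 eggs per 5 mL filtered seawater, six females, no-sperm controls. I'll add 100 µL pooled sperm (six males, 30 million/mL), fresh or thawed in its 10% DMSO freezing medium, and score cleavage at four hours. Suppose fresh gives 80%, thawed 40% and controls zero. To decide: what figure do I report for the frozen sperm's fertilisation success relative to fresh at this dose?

Let's start with what goes into each vial. We add 100 µL at 30 million per mL, which is three million sperm. That gives about 590,000 per mL, or 60,000 per egg. Both arms get the same dose, provided the stated concentration applies after the freezing medium has been added.

The thawed arm also receives DMSO, so we should ask whether that harms eggs or cleavage. Diluting 100 µL of 10% into 5.1 mL leaves about 0.2%, or roughly 28 mM. That adds only around 3% to the osmolarity of seawater and is well below the percent-level concentrations at which we would expect trouble over a few hours. It is very unlikely to halve fertilisation. The sperm do meet the full 10% before dilution, but any injury there is part of the cryopreservation procedure we are measuring. Fresh sperm with 0.2% DMSO would isolate the carry-over effect, although our figure does not depend on that control.

Could the eggs cleave without our added sperm, perhaps through stray sperm in the water they were collected in? The zero in the no-sperm controls says that this contribution is negligible, so we have nothing to subtract.

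We might also wonder whether fresh sperm are already saturating the eggs, with 80% being the ceiling set by egg quality. That would matter if we wanted to infer the fraction of sperm surviving freezing, or predict another dose. It does not affect a comparison of fertilisation at this dose.

So we divide 40 by 80 and report that frozen sperm achieved 50% of the fertilisation success of fresh sperm, at about 6 × 10^5 sperm per mL, scored as cleavage at four hours. Alongside it we give the raw values of 40% and 80%, the zero controls and the final DMSO concentration of 0.2%.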